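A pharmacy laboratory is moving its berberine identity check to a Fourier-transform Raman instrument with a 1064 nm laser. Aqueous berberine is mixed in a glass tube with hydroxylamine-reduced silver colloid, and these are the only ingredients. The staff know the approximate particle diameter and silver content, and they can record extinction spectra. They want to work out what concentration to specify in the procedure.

Signal is roughly the number of adsorbed molecules multiplied by their average enhancement. Enhancement comes mainly from gaps within aggregates. Since berberine creates those aggregates, both factors depend on dose, so maximising coverage need not maximise their product. Monolayer calculations address only the first factor.

The resulting curve, also at 1064 nm, is undetectable at 0.1 µM, peaks near 1 µM and falls severalfold by 10-100 µM.

Therefore, mix one part 20 µM berberine with nineteen parts colloid and measure immediately. Check neighbouring doses for the strongest 700 nm extinction, since overdosed mixtures also contain aggregates.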